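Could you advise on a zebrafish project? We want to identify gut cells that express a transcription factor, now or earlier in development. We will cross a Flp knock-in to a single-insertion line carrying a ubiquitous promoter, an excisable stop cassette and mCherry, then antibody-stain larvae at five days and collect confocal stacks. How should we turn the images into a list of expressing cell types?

Notice that every cell will carry a working fluorescent gene, restrained by a single obstacle. Such restraints often lower activity without ending it, and a little can go a long way. Bacteria with a disrupted supply of the surface sugar needed by the antibacterial protein colicin N still leak potassium almost normally when exposed, possibly because some receptor survives.

Your cassette could be similarly incomplete, with staining amplifying the result. You would list too many cell types, and might mistake the extras for developmental history.

I can only suspect this in your fish. In mice, though, the Ai65F reporter can make real, reproducible tdTomato in gut, bladder and tracheal vessels without Flp, for unknown reasons. So genotype your larvae and image the same gut regions in reporter-only siblings, matching staining and exposure. List only cell types whose label requires the driver, and use in situ hybridization for any labeled in both groups. Probe unlabeled cells as well, since a cross can report faithfully in one tissue and overlook most expressing cells in another.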